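Endothelial cells stimulated with the channel activator Yoda1 can admit less calcium when the Notch inhibitor DAPT is present. The mechanism is unknown, but any calcium-dependent response may shrink, and Notch gets the credit.

The calcium chelator BAPTA-AM similarly exaggerates calcium's specific role in clearing mitochondria, because customary doses can stall general cellular degradation. Each drug undermines a prerequisite of the outcome being measured.

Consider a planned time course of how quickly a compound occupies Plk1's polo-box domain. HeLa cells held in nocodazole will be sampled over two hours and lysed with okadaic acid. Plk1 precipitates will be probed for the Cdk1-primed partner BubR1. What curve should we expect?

This outcome has a prerequisite too, and its erosion would pass for the intended effect. Priming phosphorylation corresponds to calcium entry or general degradation. Expect a falling curve, but one that may keep falling after occupancy levels off, falsely suggesting slow, deep blockade.

Indirect losses can reach a third to over half by two hours, despite both additives, probably because inhibited Plk1 no longer sustains Cdk1. The evidence across laboratories is mixed, so test for them.

Follow phosphorylated PBIP1/CENP-U, a self-primed partner, normalizing to bait and time-matched vehicle. Use only times at which its shifted form persists in the input. In parallel, sample cells carrying a compound-resistant bait that still binds phosphopeptide. Its curve should stay flat, and any decline exposes indirect or off-target loss.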